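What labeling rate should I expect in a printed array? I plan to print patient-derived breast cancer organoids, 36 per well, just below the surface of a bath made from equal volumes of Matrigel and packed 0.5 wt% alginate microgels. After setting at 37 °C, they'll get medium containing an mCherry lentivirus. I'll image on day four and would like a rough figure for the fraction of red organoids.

Best answer: You're asking about transport through a two-part material, and the tempting shortcut is to look up each part and assume the mixture falls somewhere between them. That is unreliable. A polymer made dilute and broken into particles may behave quite differently from a slab of it, and may also alter what it is mixed into.

For your bath, the shortcut says that set Matrigel blocks lentivirus, conventional alginate has a tight mesh, and so hardly anything will turn red. That forecast is more than tenfold too low, and could make you abandon a workable experiment.

Blending in these microgels at 1:1 largely removes Matrigel's barrier. A fair starting estimate is 80–90% positive, or roughly 29 to 32 of your 36. This is an empirical property of the recipe. Large pores or weak protein binding in dilute alginate might account for it, but neither has been demonstrated.

The evidence rests on one organoid type and one reporter, so settle your dose and exposure in a small pilot with pure Matrigel, suspension-transduced and vector-free controls. Keep the printing depth constant. An organoid can count as positive while many of its cells remain dark, so record both the fraction of red organoids and the fraction of red cells within each.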